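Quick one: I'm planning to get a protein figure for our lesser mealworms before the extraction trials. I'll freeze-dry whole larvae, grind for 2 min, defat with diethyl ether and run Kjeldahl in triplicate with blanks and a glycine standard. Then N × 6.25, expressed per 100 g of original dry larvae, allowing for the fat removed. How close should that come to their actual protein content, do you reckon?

Your Kjeldahl should measure the nitrogen well, but multiplying by 6.25 assumes that all of it belongs to protein containing 16% nitrogen. Whole larvae also contain chitin, which is about 6.9% nitrogen, along with uric acid, nucleic acids and other small nitrogen compounds. Ether leaves nearly all of these behind, and the digest counts them as protein. Blanks and glycine check the analysis but cannot reveal this bias.

For the error to be negligible, non-protein nitrogen would need to be only a few percent of the total. Chitin alone, at roughly 4–8% of dry mass, adds about 2–3 g of apparent protein per 100 g. With the other compounds, roughly 10–25% of the nitrogen is likely to be non-protein. The protein itself also warrants a factor nearer 5.6 than 6.25, given its amino acid composition. Both errors push upwards, and your fat correction, though right, removes neither.

I would expect your figure to be roughly 25–35% too high in relative terms, so a result of 60 g per 100 g dry larvae would mean about 45–48 g of actual protein. Report N × 6.25 as crude protein, and use a factor of about 4.8 as a working estimate for whole larvae. For a firm value, get one full amino acid analysis, including tryptophan and the sulfur amino acids, and sum the anhydrous residues. Your extracts will need their own factor, probably around 5.6, since using 6.25 throughout would understate your true protein recovery.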